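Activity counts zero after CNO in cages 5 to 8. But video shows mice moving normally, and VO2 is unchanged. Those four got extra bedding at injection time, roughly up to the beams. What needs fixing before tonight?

Take the extra bedding out of cages 5 to 8, because it's almost certainly blocking the infrared beams. The system counts new interruptions, so a permanently blocked beam scores zero however much the mouse moves. Normal video and unchanged VO2 both fit that.

Bring the bedding down to the same depth as in the other cages, comfortably below the beams, and level any heaps along the walls. Keep some of the used bedding, since a completely fresh cage stirs up activity. Then open the beam status display, if your system has one, and pass a pen through each axis or watch the mouse cross the cage. If counts return, you're done.

If a cage still reads zero, check these in order:

- Individual beams that stay blocked suggest nesting material, dust or a cage sitting crooked after the injection. Clear the path, wipe the walls and sensors, and reseat the cage in its frame.
- If all four remain dead with clear beams, a shared cable may have been knocked. Save the data, reseat the connection and confirm those channels are enabled. Swapping in a working cable will help locate the fault.

Try to finish a couple of hours before lights off so the mice and gas readings can settle, and check that the lids are sealed. Look at the counts once more before you leave, as mice can pile bedding back up. If a frame won't recover, run the calorimetry anyway and track movement from infrared video, using the same method for all cages you compare.

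Mark activity from the bedding addition until the fix as missing, so the zeros don't get averaged in as a CNO effect. You can score that stretch from the video, and the VO2 remains usable apart from the lid openings, though note the extra insulation. For future runs, weigh out the bedding or tape a fill line below beam height.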